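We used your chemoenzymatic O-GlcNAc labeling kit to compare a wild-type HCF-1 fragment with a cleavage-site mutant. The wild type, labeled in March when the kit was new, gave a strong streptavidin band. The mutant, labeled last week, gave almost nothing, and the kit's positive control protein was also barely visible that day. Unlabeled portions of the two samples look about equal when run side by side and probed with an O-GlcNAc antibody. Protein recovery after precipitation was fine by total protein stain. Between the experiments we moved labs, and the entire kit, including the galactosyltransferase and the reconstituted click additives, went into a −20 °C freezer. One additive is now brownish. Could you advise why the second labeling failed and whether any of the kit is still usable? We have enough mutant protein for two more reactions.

Most likely two reagents have failed. The galactosyltransferase should be refrigerated and can lose activity on freezing, and the brown additive is almost certainly oxidized reducing agent, which can no longer keep copper active for the click reaction. The weak positive control and equal antibody signals suggest your mutant is glycosylated normally.

Replace both, storing the new enzyme at 4 °C. Freshly dissolved sodium ascorbate, at about 2 to 5 mM final, can substitute for the reductant. The buffers, manganese, copper, biotin alkyne and control protein should be usable once any precipitate redissolves. The UDP-GalNAz and other additive are probably fine unless they sat warm during the move.

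Before using any mutant, label the control protein with the old enzyme and click it with fresh reductant. A strong band means the enzyme survived. If it stays weak, try new enzyme, then new UDP-GalNAz. Any known azide-labeled protein will test the click step alone.

Once the control works, label equal amounts of mutant and wild type together, since the March result cannot serve as your comparison. Use wild type for the no-enzyme control, keeping your last mutant portion in reserve, and normalize streptavidin signal to recovered protein. Block with BSA, because milk contains biotin.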